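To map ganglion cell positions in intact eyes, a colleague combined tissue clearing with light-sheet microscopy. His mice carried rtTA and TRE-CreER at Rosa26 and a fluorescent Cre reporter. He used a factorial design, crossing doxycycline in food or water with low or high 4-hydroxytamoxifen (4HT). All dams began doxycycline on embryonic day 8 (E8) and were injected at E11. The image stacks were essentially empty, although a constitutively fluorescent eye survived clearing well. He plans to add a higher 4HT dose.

The design varies delivery route and dose, but every group shares the setting most likely to explain the failure. By E8, a Tet-responsive promoter that has never been induced may no longer respond, probably because of epigenetic silencing. With little CreER available, another 4HT level would probably yield more empty stacks. This holds whichever microscope reads the reporter.

He should repeat the experiment with doxycycline beginning at E2–E4, counted from the plug. A sensible pilot is 1 mg/mL in water from E3 until the day after injection. He can then titrate one intraperitoneal 4HT dose at E11 while holding that schedule constant. Litters given doxycycline from conception plus 4HT provide a positive control. Litters given only doxycycline reveal background, and if they are labeled, he should reduce the concentration or start at E4.

The window rests on coarse evidence, so retaining an E8 group would let him check it. His reporter also needs its own calibration. When mapping positions, he should remember that a patch may contain several recombination events within an early clone that stayed inducible.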